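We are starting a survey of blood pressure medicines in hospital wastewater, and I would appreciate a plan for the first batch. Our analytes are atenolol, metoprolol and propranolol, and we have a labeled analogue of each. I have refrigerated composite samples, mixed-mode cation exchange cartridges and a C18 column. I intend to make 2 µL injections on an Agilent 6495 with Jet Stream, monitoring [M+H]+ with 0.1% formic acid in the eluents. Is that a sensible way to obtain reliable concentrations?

Yes, go ahead with formic acid. The blood pressure drugs for which it can be costly are the sartans, which carry acidic tetrazole or carboxyl groups. Most of those can respond about tenfold better on this source with 1 mM ammonium fluoride. Your three analytes are basic beta blockers, which are routinely measured well with formic acid, and the sartan effect gives no grounds to expect a similar gain for them.

1. Add the labeled analogues to every sample before extraction, so that they track both losses and suppression. Include a procedural blank and a spiked control.
2. Filter and acidify the samples, then load them onto conditioned cartridges. Wash with acidified water followed by methanol, and elute the bases with ammoniated methanol. Evaporate and redissolve in your starting eluent.
3. Optimize two transitions for each protonated drug. Begin the gradient with little organic solvent, because atenolol is weakly retained, and establish retention times before narrowing the windows.
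4. Run a calibration series spanning the expected concentrations, plotting the area ratio of analyte to labeled analogue. Repeat any sample above the linear range using a smaller portion.
5. Determine where each weaker transition reaches a signal-to-noise ratio of 10. Convert that to a wastewater concentration using your enrichment factor, and confirm that it meets the survey's needs.
6. Spike a finished extract and calculate the matrix effect as 100 × (spiked extract area − unspiked extract area) / solvent standard area. Aim for 80–120%. If suppression is strong, dilute the extract or improve the cleanup, and recheck the limit.
7. Run the batch with periodic blanks and check standards. Report concentrations when retention times and transition ratios agree with the calibrants.

If these checks pass, your proposed mobile phase needs no further development.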